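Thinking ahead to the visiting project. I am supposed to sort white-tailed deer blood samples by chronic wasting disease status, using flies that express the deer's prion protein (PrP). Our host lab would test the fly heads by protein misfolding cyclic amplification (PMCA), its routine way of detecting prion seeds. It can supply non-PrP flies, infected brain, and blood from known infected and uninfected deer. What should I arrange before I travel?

The natural plan is to let amplification decide, but that assumes affected flies contain detectable seeds. With RT-QuIC, a different seeding assay, deer-PrP flies fed infected deer blood test negative despite faster climbing loss and earlier death. If PMCA shares that gap, I would clear infected animals.

So I will first feed both lines coded known bloods, buffer and 1:100 infected brain, running PMCA on heads at 40 days. Throughout, I will record deaths and score timed tap-down climbs as (N + top − bottom)/(2N), N being all flies.

If infected blood harms only PrP flies without seeding, I will use climbing and survival against uninfected blood. If it also seeds, I will try more donors before trusting PMCA. Failed controls or no effect mean troubleshooting.

My host may ask, "Are you certain climbing will sort our samples?"

No. It separates infected from uninfected deer blood in these flies, but error rates are not established, and early infections give weaker effects. I will run the known samples first and confirm later positives by donor tissue immunohistochemistry.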